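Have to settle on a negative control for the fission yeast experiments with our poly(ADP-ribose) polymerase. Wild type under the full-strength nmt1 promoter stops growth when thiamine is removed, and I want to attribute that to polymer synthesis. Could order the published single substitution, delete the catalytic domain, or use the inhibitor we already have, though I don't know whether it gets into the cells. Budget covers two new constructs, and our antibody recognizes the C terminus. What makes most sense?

I'd order the published substitution, in exactly the same vector as wild type. It keeps the protein and its antibody epitope, so you can show that a similar amount of enzyme is harmless without polymer synthesis. Deleting the catalytic domain could alter folding or localization and, if it's C-terminal as in PARP1, would probably remove your epitope.

Check what the published mutant actually lacks. Human PARP1 E988K, for example, loses polymer synthesis but retains some mono(ADP-ribosyl)ation. That suits your question if it restores growth, but continued toxicity would be ambiguous. I'd spend the second construct on an independent substitution in the NAD-binding site, preferably one reported to abolish all activity.

Compare empty vector, wild type and both mutants, using three transformants each. Grow them in EMM with 15 µM thiamine, wash three times, and split into EMM with and without it. Avoid YES, which contains thiamine. Induction takes roughly 12 to 16 hours, so collect protein at 18 to 24 hours. For spots, pregrow without thiamine for about 12 hours, plate fivefold dilutions and score after three to five days at 30°C.

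Blot for both the enzyme and poly(ADP-ribose), using TCA extracts to prevent polymer being made or lost after lysis. Automodification can smear the wild-type band and make its level look low. You want mutants that are expressed at least as well, make no detectable polymer and grow like empty vector. If they're still toxic, suspect overexpression, DNA binding or residual activity, since even a trace might stop growth at full induction. Check whether wild type alone grows poorly with thiamine, where nmt1 still gives some expression. If nothing separates them, subclone the set under the weaker nmt41 promoter.

Try the inhibitor as supporting evidence, with a dose series, matched solvent and the empty-vector strain. A drop in polymer on the blot would show that it gets in. Failure to rescue tells you little by itself, since fission yeast pumps out many drugs, and PARP1 inhibitors can also trap the enzyme on DNA.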